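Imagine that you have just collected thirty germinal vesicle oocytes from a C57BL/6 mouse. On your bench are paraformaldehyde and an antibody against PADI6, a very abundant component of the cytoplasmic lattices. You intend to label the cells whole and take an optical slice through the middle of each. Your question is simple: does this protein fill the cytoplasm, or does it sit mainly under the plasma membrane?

Most of you would reason that a huge cell needs a night in antibody. Do that, and you are likely to see a beautiful ring around a dark center. That ring is false. Sections show the protein throughout the cytoplasm.

You might blame penetration, but more detergent does not remove the ring, and neither does a warmer night. You can even get it by leaving fixed cells overnight with no antibody and staining them briefly afterward. What matters is the clock. Incompletely fixed protein probably moves, although that explanation is unproven.

So start in the morning and keep going. Give your fresh cells half an hour in 4% paraformaldehyde, wash them, and give them half an hour in 0.5% Triton X-100. Wash three times, five minutes each, in PBS containing 1% BSA and 0.5% normal serum. Now comes the step to underline: go straight into primary antibody for one hour at room temperature. Wash, allow another room-temperature hour for the secondary, wash again, and mount. If you have to go home, get through the primary first, and then leave the cells in buffer at 4 °C.

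At the microscope, find the equator and avoid saturation. Draw a profile across the cell, skip the nucleus, and divide the average brightness of the cortex by that of the interior. You should get roughly one. If the cortex still wins, confirm it in sections. A healthy-looking MSY2 co-stain cannot settle the matter, because MSY2 is far less sensitive.

Finally, the evidence here is thin, other laboratories have had mixed results, and an hour is simply a duration that works. Check for yourselves by leaving fifteen of those oocytes in buffer until tomorrow before staining them. If their ratio is higher, you have caught the artifact.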